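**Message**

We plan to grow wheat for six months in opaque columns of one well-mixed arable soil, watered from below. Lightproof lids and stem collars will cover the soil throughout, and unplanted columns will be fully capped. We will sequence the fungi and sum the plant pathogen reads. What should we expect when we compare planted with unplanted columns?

**Reply**

Your measure lumps together fungi with different hosts, and a lumped figure can rise through members that you never meant to count. In open pots, most of an apparent pathogen response can belong to a single fungus whose likely host is moss. Neither weeding nor its absence from unplanted pots excludes that, so one checks hosts and reruns the analysis without it.

That explanation requires a second plant growing in the containers. Mosses, liverworts and weeds need light, and your soil gets none. Any old DNA from their parasites starts out equally distributed by the mixing.

Wheat is thus the only growing host. A higher pathogen share in planted columns is a reasonable expectation, although not assured, since roots also feed other fungi. Compare the summed shares as planned, with columns as replicates, and attribute a difference to the presence of wheat.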